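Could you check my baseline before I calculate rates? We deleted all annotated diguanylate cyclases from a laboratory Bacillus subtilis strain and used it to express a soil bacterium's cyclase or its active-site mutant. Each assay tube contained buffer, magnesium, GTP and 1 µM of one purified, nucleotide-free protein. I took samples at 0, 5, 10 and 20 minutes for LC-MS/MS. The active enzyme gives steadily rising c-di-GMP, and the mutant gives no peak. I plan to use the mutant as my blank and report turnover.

Use the mutant as your blank and calculate turnover as planned.

A dead cyclase can be a misleading baseline when c-di-GMP is measured in cells. A strain lacking every annotated intact cyclase may retain a near-wild-type pool, fed by sources such as pseudogenes with a catalytic domain surviving beyond a premature stop. Expressing dead protein can push that pool below detection, so those experiments need an empty-vector baseline. The evidence is narrow and results differ between labs, so check empty vector against mutant if you later measure cell extracts.

Your tubes contain purified, nucleotide-free protein in a defined mixture. There is no cellular pool for the mutant to lower, and its reaction is a suitable control for background from the reagents and the preparation.

1. Convert peak areas to concentrations using c-di-GMP standards in the same quenched reaction buffer, and record the detection limit.

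2. Plot concentration against time, confirming that the zero-minute samples are blank.

3. Fit the initial linear portion. If the curve flattens, use earlier samples, since GTP depletion or product inhibition can slow the reaction.

4. Correct for background using the mutant. It has no detectable product, so there is no measurable slope to subtract.

5. Divide the slope by the enzyme concentration. With 1 µM protein counted as monomer, the slope in µM per minute is numerically equal to c-di-GMP molecules made per monomer per minute. Double it if you want GTP molecules incorporated.

6. Repeat with independent protein preparations to estimate uncertainty.

Report the rate with the temperature, buffer and GTP concentration, and describe the mutant as making no detectable product at your stated limit. You need no additional strain for this result.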